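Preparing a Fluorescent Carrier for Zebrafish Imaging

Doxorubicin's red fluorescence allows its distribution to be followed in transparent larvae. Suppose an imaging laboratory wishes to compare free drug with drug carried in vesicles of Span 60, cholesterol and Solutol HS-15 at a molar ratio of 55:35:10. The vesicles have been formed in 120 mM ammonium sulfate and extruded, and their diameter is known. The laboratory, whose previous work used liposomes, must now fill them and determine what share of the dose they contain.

Load these vesicles at room temperature, with pH 9 Tris as the external medium. The 60 °C incubation customary for rigid liposomes is counterproductive here. Drug already crosses the surfactant membrane unheated, and warmth apparently lets the trapping gradient escape. Tris gives about twice the entrapment of neutral PBS, probably because more doxorubicin is uncharged, and therefore permeable, above its pKa of about 8.2.

Transfer the vesicles into 0.1 M Tris, pH 9.0, just before use. Combine nine parts suspension with one part 1 mg/mL doxorubicin in saline, and keep the mixture dark for about an hour. Retain a sample and pellet the remainder at 4 °C. Dilute sample and supernatant identically in 1:1 isopropanol and Tris, and determine their concentrations at 482 nm. The entrapped fraction is one minus the ratio of supernatant to total concentration.

A third or more may remain free and must be removed before imaging. Vesicles containing Tris reveal the considerable uptake that occurs without a gradient, while drug incubated alone reveals alkaline precipitation or decay. These conditions rest on few experiments, so confirm them with heated and unheated aliquots.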